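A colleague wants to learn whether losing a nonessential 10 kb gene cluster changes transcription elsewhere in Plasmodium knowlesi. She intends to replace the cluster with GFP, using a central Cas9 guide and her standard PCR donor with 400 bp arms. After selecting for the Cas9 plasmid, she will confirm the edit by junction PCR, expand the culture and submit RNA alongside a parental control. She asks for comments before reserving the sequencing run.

As planned, the supposed mutant sample could consist largely of unedited parasites. Their RNA would dilute real changes and make the cluster look unimportant. Junction PCR would not warn her, because a small edited minority can produce a band.

The main correction is to lengthen both arms to 800 bp. They lie 5 kb from the cut, where 400 bp gives sparse and inconsistent editing. Her single guide can stay, since in P. knowlesi distance erodes the edited share of survivors only gradually, and longer arms repair much of that deficit. She can provisionally allow for about half being edited, though the figure derives from one locus and may not hold for her cluster.

Even that would be too mixed for a clean expression comparison. She should let the culture recover, count the green fraction, and isolate clones. Each clone needs a PCR for integration and another for loss of the original sequence. I recommend rebuilding the donor now and reserving the run when confirmed clones are ready to compare with stage-matched parental parasites.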